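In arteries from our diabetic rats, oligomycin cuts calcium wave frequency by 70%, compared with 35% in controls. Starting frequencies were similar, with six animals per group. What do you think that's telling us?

Assuming the difference holds with animals as the replicates, the diabetic arteries are more sensitive to oligomycin, but that needn't mean greater dependence on mitochondrial ATP. I'd consider three explanations:

1. Oligomycin can suppress waves by raising reactive oxygen species (ROS), adding to existing oxidative stress in diabetes. This doesn't hold in every preparation, so check whether 10 µM MitoTEMPO, a mitochondrial antioxidant, narrows the gap.
2. Glycolytic reserve is lower, leaving SERCA short of ATP for refilling stores. Partially inhibiting glycolysis with 2-deoxyglucose should then make controls respond like diabetics.
3. The same metabolic stress triggers more KATP opening or different endothelial signalling, which glibenclamide or denudation would reveal.

I'd first run vehicle and oligomycin in both groups, with and without MitoTEMPO, at matched glucose. Alongside waves, measure total ROS (superoxide probes alone can miss the rise), ATP and lactate release. A larger ROS rise in diabetics with rescue by MitoTEMPO would support the first explanation, while a larger ATP fall and smaller lactate rise would favour the second.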